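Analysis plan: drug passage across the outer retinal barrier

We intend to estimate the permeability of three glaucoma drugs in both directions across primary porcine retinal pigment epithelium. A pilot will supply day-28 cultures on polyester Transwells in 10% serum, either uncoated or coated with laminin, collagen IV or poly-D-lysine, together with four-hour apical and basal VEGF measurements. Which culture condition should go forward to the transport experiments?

Every permeability estimate will depend on the monolayer selected, so no condition will be eliminated on VEGF alone. Under the pilot conditions, the basal:apical ratio is near one on laminin and inverted on poly-D-lysine, even though both have properly basolateral bestrophin-1 (BEST1). A VEGF cutoff could commit the whole study to uncoated inserts without showing that they form the better barrier.

Eligibility will rest on BEST1 staining in 10 µm cryosections viewed at 63×. A condition qualifies when its basolateral intensity per unit area divided by its apical intensity per unit area is greater than one. Qualifying conditions will be compared on transepithelial resistance and morphology, with volume-corrected VEGF tabulated alongside.

We will add a preferred arm using laminin at 20 µg/mL and 100 µL/cm², with serum cut from 10% to 5% after three days. This roughly triples day-28 resistance over laminin in continuous 10% serum. Spare inserts will cover the fifth or so that stay subconfluent. This arm will go forward once its own sections confirm basolateral BEST1 and its barrier and morphology pass inspection.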